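Calibrations remember where they were made, and pull predictions towards those conditions.

Take plastic beads with a polymer coat, which clump when enough free polymer is added. A dose scaled from long chains is far too small for short ones, possibly because small coils enter the coat. A whole trial series can remain stubbornly dispersed.

Or take fluorescent indicators of nerve activity. Normal peak heights established with a slower indicator are too high for a faster successor, whose brief flashes partly escape between images. Healthy animals then appear deficient. Neither benchmark was measured on the class it is judging.

Exercise.

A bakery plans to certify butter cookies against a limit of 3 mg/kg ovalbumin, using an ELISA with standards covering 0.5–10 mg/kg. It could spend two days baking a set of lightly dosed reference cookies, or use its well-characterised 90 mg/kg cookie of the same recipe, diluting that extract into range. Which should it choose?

Solution. The second option carries a factor across a thirtyfold difference in content. Like the long chains and the older indicator, the concentrated cookie describes its own class. Diluting its extract does not reproduce baking and extracting a trace.

The size of the error has to be learned by measurement. On limited evidence, and for no established reason, recovery can fall from about 80% to about 35% over this span, while replicates stay tight. A cookie at 3 mg/kg would be reported near 1.3, and lots at twice the limit could appear borderline.

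Spend the two days. Add egg before baking to give 0, 1.5, 3, 6 and 15 mg/kg by finished mass, extract repeatedly with the samples, and interpolate. Certify only lots reading below an independent reference at the limit by more than the measurement uncertainty.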